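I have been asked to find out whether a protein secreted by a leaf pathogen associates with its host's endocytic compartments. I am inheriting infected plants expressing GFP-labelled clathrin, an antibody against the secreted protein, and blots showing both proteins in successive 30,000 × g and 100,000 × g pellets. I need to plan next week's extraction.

What matters here is that the host is a plant, so clathrin lingers as far as the early endosome. My bait may therefore catch cargo on structures much larger than textbook coated vesicles, and going straight to 100,000 × g could lose most of it.

I will prioritize the 30,000 × g pellet for anti-GFP capture, leaving out detergent. Those crude blots cannot predict co-purification. Since the preference is poorly tested across systems, I will also capture the faster pellet and compare total cargo and cargo per bait from equal tissue.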